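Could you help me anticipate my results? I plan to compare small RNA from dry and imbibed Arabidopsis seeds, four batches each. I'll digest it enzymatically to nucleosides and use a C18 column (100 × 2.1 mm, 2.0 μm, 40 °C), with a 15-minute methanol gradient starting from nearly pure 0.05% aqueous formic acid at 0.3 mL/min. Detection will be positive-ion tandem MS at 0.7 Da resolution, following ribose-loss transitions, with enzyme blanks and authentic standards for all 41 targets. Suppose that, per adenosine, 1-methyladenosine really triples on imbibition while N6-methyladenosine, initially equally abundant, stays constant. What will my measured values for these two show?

Both nucleosides give the same ribose-loss transition, m/z 282 to 150, so your result depends on the chromatography. If they merged, you would see one peak roughly doubling, assuming similar responses. That would require very similar retention, which is unlikely here. In formic acid, 1-methyladenosine is positively charged and elutes early, whereas the more hydrophobic N6-methyladenosine is retained much longer. Your nearly aqueous start should put them minutes apart, and your standards will identify each peak.

The other route for cross-talk is Dimroth rearrangement of 1-methyladenosine to N6-methyladenosine during digestion. If, for illustration, 5% converted in both groups, N6-methyladenosine would go from 1.05 to 1.15 units, a rise of only about 10%, while 1-methyladenosine would still triple. A false 1.5-fold rise would need about a third to convert, which is unlikely without prolonged alkaline treatment or heating.

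You should therefore see two resolved peaks, with 1-methyladenosine per adenosine rising about threefold on imbibition and N6-methyladenosine staying essentially constant. Their raw areas may differ in dry seeds because their responses differ, but calibration against their own standards should give roughly equal starting amounts.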